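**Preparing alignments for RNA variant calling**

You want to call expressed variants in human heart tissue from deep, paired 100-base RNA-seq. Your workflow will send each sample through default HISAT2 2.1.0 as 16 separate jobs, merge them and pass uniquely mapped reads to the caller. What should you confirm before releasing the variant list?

Confirm that the calls survive the division into jobs. Dividing a sample makes some otherwise multimapped reads pass as unique, enlarging that pool by 1–2% while barely touching the alignment rate. This does not show better accuracy, and its effect on calls is uncertain.

Align a typical sample twice intact and once as 16 jobs, matching version, index, options and threads per process. Compare unique reads, secondary alignments, positions and especially variants. Keep the workflow if differences are negligible or no greater than those between the intact runs. Otherwise, call variants from intact alignments.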